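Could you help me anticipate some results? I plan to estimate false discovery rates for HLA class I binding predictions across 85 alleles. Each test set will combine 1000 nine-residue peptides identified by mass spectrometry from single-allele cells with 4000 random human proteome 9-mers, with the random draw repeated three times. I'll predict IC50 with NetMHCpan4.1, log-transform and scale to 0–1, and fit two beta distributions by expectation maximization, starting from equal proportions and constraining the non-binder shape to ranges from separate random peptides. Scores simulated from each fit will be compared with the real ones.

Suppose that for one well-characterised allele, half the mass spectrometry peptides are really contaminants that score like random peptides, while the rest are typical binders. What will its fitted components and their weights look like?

The weights describe the whole test set, so I would start by counting. Of your 5000 peptides, 500 are true ligands, 500 are contaminants and 4000 are random. Because the contaminants score like the random peptides, the model sees just two populations, of 4500 and 500.

One complication is that random human 9-mers include some predicted binders, roughly 1–3% at 500 nM depending on the allele. That is about 45–135 peptides here, and a single beta distribution may not capture this tail well. The binder component could absorb them, adding roughly one to three percentage points to its weight, perhaps more if it also takes in intermediate scores. This matters for a precise false discovery rate, but about 500 would have to move across to hide the contamination altogether.

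Starting at equal proportions could also lead the fit to split the large low-scoring peak in two. However, your constraints anchor the non-binder shape, and typical ligands of a well-characterised allele score far above that peak. The weights should therefore move well away from their starting values, and a poor solution would show in your comparison with simulated scores.

I expect a dominant non-binder component with a weight near 0.9 and a binder component near 0.1, probably slightly higher, at roughly 0.10–0.14. On the usual scale of 1 − log(IC50)/log(50,000), the non-binder component should be concentrated below about 0.2 with a right-hand tail, much like your random reference. The binder component should be a broader hump centred at roughly 0.55–0.75, and the three draws should agree closely. The contaminants will disappear into the non-binder component, so their signature is a binder weight near 0.1, compared with about 0.2 for a clean list.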